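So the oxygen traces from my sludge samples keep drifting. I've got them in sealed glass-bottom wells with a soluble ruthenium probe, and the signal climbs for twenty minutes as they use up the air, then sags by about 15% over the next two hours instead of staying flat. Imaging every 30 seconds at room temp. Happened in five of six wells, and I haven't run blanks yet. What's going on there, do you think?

My best bet is that the sludge is adsorbing or chemically altering the probe, or settling and changing the light collected. Bleaching comes next, then oxygen leaking in as respiration slows. One plate should separate them:

- Image some sludge wells only at twenty minutes and at the end. If they sag less, it's bleaching, so shorten exposures and image every two minutes.
- Add acetate to some at the start. If they stay flat, respiration was losing to a leak, so seal with glass or foil without headspace.
- Run probe in fresh 1% sodium sulphite, with and without sludge. A sag only with sludge implicates the solids, so switch to optically isolated sensor spots.

Your initial slopes are probably still fine for comparisons, as the drift is only about 2.5% per twenty minutes.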